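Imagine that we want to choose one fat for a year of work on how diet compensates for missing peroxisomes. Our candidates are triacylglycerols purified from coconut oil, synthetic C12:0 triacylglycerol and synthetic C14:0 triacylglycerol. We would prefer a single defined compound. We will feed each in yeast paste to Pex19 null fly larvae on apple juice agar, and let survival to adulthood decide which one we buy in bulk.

Now, whoever pours the plates could make that choice for us without knowing it. Ordinary fly agar includes the antifungal nipagin. On it, coconut oil and its purified triacylglycerols rescue these mutants, and the two synthetic fats do not. You might then spend your year hunting for a special ingredient in the natural fraction. Yet take away the nipagin and both synthetic fats rescue. We do not need to settle the mechanism to act on that.

So we compare every candidate on fresh agar made without nipagin, beginning at 5% in the paste. For each condition we set up five plates, place 25 first instars on each, and track microbial growth as well as adult numbers. The plate is our replicate.

What else belongs on that agar? Mutants on plain yeast give us the baseline, and whole coconut oil shows that the batch can be rescued. Healthy flies on every diet tell us whether a preparation is harmful.

We place the bulk order according to benefit and harm on those nipagin-free plates.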